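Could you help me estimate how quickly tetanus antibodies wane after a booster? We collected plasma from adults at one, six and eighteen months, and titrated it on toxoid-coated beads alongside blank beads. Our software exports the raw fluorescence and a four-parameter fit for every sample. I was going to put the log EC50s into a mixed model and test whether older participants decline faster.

Settle the readout before modelling. A participant's entire curve can sink while its midpoint barely moves, so EC50 could hide real waning.

1. Plot each person's visits together without normalizing.
2. If plateaus vary widely, integrate blank-subtracted fluorescence over identical log-dilution limits for all samples. This area retains height.
3. Compare areas and EC50s with a separate quantitative tetanus assay by Spearman correlation, since this behaviour is not established on every platform.
4. Model the better readout against time, age and their interaction.

Describe the result as signal decline, because halving the area need not mean halving the concentration.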